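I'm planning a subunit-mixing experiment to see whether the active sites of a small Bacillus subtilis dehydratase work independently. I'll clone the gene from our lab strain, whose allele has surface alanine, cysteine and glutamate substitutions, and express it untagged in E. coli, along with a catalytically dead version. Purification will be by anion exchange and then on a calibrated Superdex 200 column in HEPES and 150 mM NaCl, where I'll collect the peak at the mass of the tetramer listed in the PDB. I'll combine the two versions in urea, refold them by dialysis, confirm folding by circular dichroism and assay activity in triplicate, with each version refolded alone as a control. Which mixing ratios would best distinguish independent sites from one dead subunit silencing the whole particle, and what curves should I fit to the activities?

If f is the fraction of dead subunits, independent sites give a relative activity of 1 − f, while complete silencing in randomly assembled particles of n subunits gives (1 − f)^n. For a tetramer the gap is widest near f = 0.37, at about 63% versus 16% activity. Both interpretations, however, depend on what actually assembles.

Your protein differs from the deposited one in sequence and conditions, and it will also have been through urea. Surface substitutions can alter subunit contacts, and a PDB assembly can reflect crystal packing. The column is only a partial check, because it compares your protein with standards of possibly different shape, and collecting at the expected mass could select a minor species. The tetramer may well be right, but I wouldn't fix n on that evidence.

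The separately refolded controls also lack the one thing the mixtures are supposed to contain, which is hybrids. If the versions fail to dissociate or prefer their own kind, you will get a straight line that looks exactly like independence, with normal circular dichroism. A surface cysteine adds to this risk if it links subunits before mixing, since urea won't break disulfides. Contaminating host activity worries me less, because the dead-only control would expose it, and general refolding losses should largely normalize out at constant total protein.

Use dead fractions of 0, 0.1, 0.25, 0.4, 0.5, 0.75 and 1, keeping DTT present from purification through refolding. Before the full series, run native mass spectrometry on each refolded version and a 1:1 mixture, using nitrogen-15-labeled dead protein to separate the hybrids. For a tetramer, random mixing gives roughly 1:4:6:4:1. If mixing is random, fit A/A₀ = (1 − f)^k, reading k near 1 as independence, k near the measured subunit count as whole-particle silencing, and intermediate values as possible partial coupling.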